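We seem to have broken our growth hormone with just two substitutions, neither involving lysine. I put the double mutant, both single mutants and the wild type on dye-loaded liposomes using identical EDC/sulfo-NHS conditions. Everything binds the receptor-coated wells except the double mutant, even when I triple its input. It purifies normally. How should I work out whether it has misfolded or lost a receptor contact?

Readings like yours come from two successive events: the hormone reacts with an activated membrane, and the tethered molecules then find receptor. Your mutant could be failing at the first. Despite having the same lysines, it may attach sparsely or face inward, and tripling the input excludes neither possibility. The mechanism is unproven, so check attachment before pursuing folding.

Start by measuring liposome-bound protein and testing capture on a polyclonal growth hormone antibody. Poor capture suggests that little attached. Normal capture still leaves orientation in doubt.

Then settle it by giving all four proteins one shared anchor. Fuse an Avi-tag to a terminus that leaves receptor binding unobstructed, biotinylate enzymatically, wash out free biotin, and confirm labeling. Load a common stock of streptavidin liposomes, titrate to locate the maximum signal, and compare equal molar amounts at or below it, alongside receptor-free blocked wells.

If the double mutant now binds, the original conjugation was the likely culprit. If it stays silent while the tagged wild type works, folding and contact experiments become worthwhile.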